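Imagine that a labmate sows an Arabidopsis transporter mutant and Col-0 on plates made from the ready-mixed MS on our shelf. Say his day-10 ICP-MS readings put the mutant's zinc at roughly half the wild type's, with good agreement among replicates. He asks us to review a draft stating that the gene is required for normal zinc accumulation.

The claim may be too broad. Citrate, reportedly present at 50 µM in one commercial MS, lowers day-10 iron and can produce a clear zinc deficit in a mutant that otherwise shows none that early. Replicating on one medium cannot reveal this.

He should look up every ingredient, watching for ferric citrate too, and keep the mix if it is citrate-free. If it contains citrate or he cannot tell, he should repeat alongside MS built from separate salts with 0, 50 and 100 µM citrate. If the mutant-to-Col-0 ratio depends on citrate, his sentence should give the citrate level and seedling age.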